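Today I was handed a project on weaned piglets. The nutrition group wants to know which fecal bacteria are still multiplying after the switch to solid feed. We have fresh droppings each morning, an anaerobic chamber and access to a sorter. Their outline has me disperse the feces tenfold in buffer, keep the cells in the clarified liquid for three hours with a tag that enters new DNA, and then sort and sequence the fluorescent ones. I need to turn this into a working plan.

A fluorescent event arises only when a cell copies DNA during the incubation and incorporates the tag, EdU. My counts therefore depend on what the tube lets cells do. Diluted fecal supernatant alone leaves mouse bacteria essentially unlabeled, probably because it cannot support replication, so this outline could leave me nothing to sort.

Mixing supernatant 1:1 with reduced BHI broth containing hemin restores broth-like labeling for mice. That guidance is narrow, and I must check it for pigs. I will compare 0, 25, 50, 75 and 100% broth, incubating anaerobically with 20 µM EdU for three hours at 37°C. After fixing, clicking on a fluorescent azide and counterstaining DNA, I will divide positives by all stained cells and subtract the same fraction from a clicked no-EdU control. I will take the least broth that labels about as well as pure broth, and only then book the sorter.

The nutrition group should know that this measures replication potential in my medium. It cannot establish who was dividing inside the piglet.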